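Dividing urine metabolite concentrations by osmolality, a measure of total dissolved material, is meant to correct for dilution. Some signals, however, stay constant as urine becomes watery. When someone drinks, only the divisor falls, and those metabolites appear to rise.

Calcium imaging with Fura-2 divides one fluorescence signal by another to cancel changes such as dye fading. The two can fade at different speeds, so the ratio drifts while calcium holds steady. Both corrections fail when the reference moves independently.

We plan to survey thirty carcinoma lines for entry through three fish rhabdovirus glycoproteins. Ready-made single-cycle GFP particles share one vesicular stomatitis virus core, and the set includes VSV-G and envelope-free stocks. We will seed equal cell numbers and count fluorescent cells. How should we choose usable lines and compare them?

VSV-G is the tempting yardstick, but like osmolality it can fall alone, because it needs its own entry route. A tenfold deficit there would inflate a divided score tenfold, and filtering would discard real positives. Unlike fading, this offers no smooth trend to correct.

A few lines resist VSV-G while readily admitting other glycoproteins, probably through a block confined to entry. Expect single-cycle particles to allow the same pattern.

1. Test every envelope on every line.
2. Set each line's background with dose-matched envelope-free particles.
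3. Keep any line where any envelope reproducibly exceeds background, and call the rest unresolved.
4. Compare each stock's unsaturated titre with its titre on one fixed susceptible line, without dividing by VSV-G.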